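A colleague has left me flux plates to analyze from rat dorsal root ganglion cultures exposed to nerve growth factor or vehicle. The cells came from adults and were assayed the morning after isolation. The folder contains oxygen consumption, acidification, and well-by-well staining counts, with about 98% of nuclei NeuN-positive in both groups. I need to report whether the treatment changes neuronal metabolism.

Attribution would need thought if neurons were only about a tenth of the cells. It is then easy to overestimate glial acidification and purify needlessly, so I would first assay sister wells whose neurons had been washed away shortly after plating.

These wells are already 98% neurons, leaving no glial majority to account for and no purification to decide on. I can read both rates as neuronal. I will subtract background, normalize to nuclei, average replicate wells, and compare treatment with vehicle within each animal's preparation.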